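Mutating an enhancer's binding sites is meant to reveal which factors activate a gene. Losing one set may silence it merely by freeing a repressor, however. Mutate the repressor's sites too, and expression returns, showing that the supposed activator was dispensable.

Protein truncations can mislead similarly. Cutting partway through a region abolishes function, possibly because the remnant interferes, while deleting all of it restores some. The shared pattern is that something still present conceals what the rest can do.

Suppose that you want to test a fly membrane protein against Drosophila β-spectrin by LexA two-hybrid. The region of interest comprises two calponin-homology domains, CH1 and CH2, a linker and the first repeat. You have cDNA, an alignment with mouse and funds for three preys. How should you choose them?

Any boundary decides what stays attached, and whatever stays may suppress activity.

- **Repressor sites or remnant:** possibly CH2's first helix.
- **Lost expression or function:** a falsely negative prey.
- **The further deletion:** a cut within CH2, since here a tidy boundary would keep the suspect.

In mouse βII-spectrin, paralemmin-1 binding is weak without CH1 and strong once that helix goes too, probably through unmasking. In flies this is only a suspicion. Locate the helix by alignment, then build one prey starting just after it, one restoring it, and one including CH1, all ending after the repeat. Check expression and compare growth across 0–200 mM 3-aminotriazole. If the helix inhibits, the shortest should tolerate most.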